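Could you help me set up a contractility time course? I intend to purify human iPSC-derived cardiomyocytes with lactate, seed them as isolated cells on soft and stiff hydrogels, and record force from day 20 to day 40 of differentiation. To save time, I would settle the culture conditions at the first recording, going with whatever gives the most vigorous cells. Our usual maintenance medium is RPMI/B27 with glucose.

Make that choice at day 40, because the early ranking can reverse. Cells given glucose again can start out larger and more forceful, then weaken and become unmeasurable sooner than those maintained on lactate. The reason is unsettled and results vary among laboratories, so test it on your own cells.

1. Purify in glucose-free lactate for four days, beginning on day 12.
2. Move half the batch to your usual medium. Give the rest glucose-free RPMI 1640 containing glutamine, B27 and, initially, 4 mM sodium DL-lactate.
3. On day 17, seed each half on both stiffnesses in its own medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement. Withdraw these additives after 24 hours and feed every other day.
4. Revisit roughly 100 cells per condition on days 20, 30 and 40, paced at 1 Hz. Report counts beside geometric mean force and force relative to day 20, since losses can skew averages.
5. Distinguish detached from non-beating cells, and end with a live/dead stain.

If cells mostly detach, repair adhesion first. Otherwise, adopt lactate if it holds force and cell numbers better across two batches, and stay with glucose if glucose ties or wins.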